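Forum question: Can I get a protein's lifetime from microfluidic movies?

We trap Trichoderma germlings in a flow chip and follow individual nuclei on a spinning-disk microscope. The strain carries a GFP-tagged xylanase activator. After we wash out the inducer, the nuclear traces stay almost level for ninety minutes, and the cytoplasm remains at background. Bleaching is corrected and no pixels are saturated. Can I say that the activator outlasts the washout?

Best answer: Not from movies alone. GFP resists proteases and can keep glowing after the activator is destroyed. In Trichoderma reesei, released GFP appears to leave nuclei poorly, so dark cytoplasm settles nothing.

Repeat the washout in a culture large enough to harvest, imaging and freezing samples together. Run an equally loaded anti-GFP Western blot, keeping the region down to free GFP at 27 kDa. If the full-length band fades while fragments build up, take the lifetime from that band, with translation blocked. Until then, report only that nuclear fluorescence persisted.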